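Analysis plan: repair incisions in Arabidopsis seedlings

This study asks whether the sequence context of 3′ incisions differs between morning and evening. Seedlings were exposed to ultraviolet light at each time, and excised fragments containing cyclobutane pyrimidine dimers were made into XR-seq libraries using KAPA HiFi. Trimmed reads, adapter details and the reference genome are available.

Read ends will be screened first. Fragments lacking a 3′ adapter can amplify by mispriming on adapter-like insert bases. Trimming deletes those bases, moving the apparent cut toward the lesion and creating a false downstream motif.

We will align with mismatches allowed and set length limits where read count multiplied by peak positional dipyrimidine frequency drops sharply. For each library and length, we will calculate, respecting strand:

Enrichment = fraction of reads followed in the genome by the adapter's first three bases ÷ product of those bases' background frequencies.

If enrichment appears and peaks in short reads, we will discard matching reads of all lengths, because truncated and genuine lengths overlap. Otherwise, no filter will be applied. Reads will never be extended, as their true ends are unknown.

Background sites will receive the same exclusion. Reads matching only two bases will be inspected but retained, and residual adapter-like motifs will be considered suspect.

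Before comparing morning with evening, we will locate lesions using reads whose sole mismatch is cytosine to thymine. Filtering should reduce any excess 1–3 nucleotides from the 3′ ends of short reads.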